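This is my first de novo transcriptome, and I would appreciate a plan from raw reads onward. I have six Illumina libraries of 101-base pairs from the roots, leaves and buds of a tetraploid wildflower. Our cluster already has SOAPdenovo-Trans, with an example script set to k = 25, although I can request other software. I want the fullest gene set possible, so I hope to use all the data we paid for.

Keeping every read could cost you genes. At k = 25, SOAPdenovo-Trans may recover only about half as many conserved genes from lightly trimmed reads as from strictly trimmed ones, probably because remaining errors or adapters disturb its graph.

1. **Pick the assembler first.** Trinity and Trans-ABySS are good defaults and are much less sensitive to trimming, so request one.

2. **Correct the raw reads with Rcorrector.** This generally improves completeness, but you still need to trim. Save the uncorrected files for variant analysis, because correction can erase true differences between your tetraploid's gene copies.

3. **Match the trimming to the assembler.** This deserves the most care. For SOAPdenovo-Trans, run Trimmomatic in paired mode with adapter clipping first, then `SLIDINGWINDOW:4:15 MINLEN:30`. This cuts reads where mean quality over four bases falls below 15 and drops those shorter than 30 bases. Do not relax it just because a quarter of the reads vanish. For Trinity or Trans-ABySS, remove adapters and trim gently for slightly more genes.

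4. **Vary k.** Given strictly filtered reads, SOAPdenovo-Trans can equal or overtake Trinity at k = 21 or with multiple k-mers. Test both against Trinity, remembering that multiple k-mers sometimes reduce contiguity and accuracy.

5. **Use all six libraries.** Make one pooled assembly, and also assemble them separately, then merge and cluster the transcripts. Merging may recover more genes but leave more redundancy, so compare complete and duplicated BUSCO genes.

6. **Verify the trimming choice.** Assemble identical libraries under light and strict trimming. Examine BUSCO recovery, complete open reading frames and the fraction of reads mapping back. If all three are poor, especially with raised GC content, look for adapters and trim harder before buying more sequencing. This check matters because the evidence is narrow and Q15 is not a proven optimum.

If you later count expression, return to lightly trimmed reads, which give you more mapped reads.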